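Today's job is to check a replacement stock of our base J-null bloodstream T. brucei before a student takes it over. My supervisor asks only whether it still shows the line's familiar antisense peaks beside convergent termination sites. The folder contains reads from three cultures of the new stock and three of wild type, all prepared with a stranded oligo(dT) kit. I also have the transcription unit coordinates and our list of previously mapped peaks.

Is there any reason these reads could hide the peaks? There would be if they came from rRNA-depleted RNA. That preparation brings along 10–100 times as much wild-type antisense, which is probably why J-dependent peaks all but vanish in it. I would also need more data for an unknown mutant, because a broad H4v-type increase shows up with depletion and is easily missed by poly(A) selection. In that case I would make both kinds of library.

But this kit used oligo(dT), and I am looking for a known, local consequence of J loss. I already have the fraction that displays it, so I will run the ordinary analysis.

First I will align the reads and count each strand along the full chromosomes, with a 5 kb window sliding 1 kb at a time. Antisense can be thin in these libraries, so I may need a larger window to keep the wild-type denominator reliable. The unit coordinates tell me which strand is antisense. I will not expect peaks at head-to-tail junctions, where continued transcription runs in the sense direction.

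Then I will put everything in reads per million mapped reads and divide the new stock by wild type. I will graph that ratio with the boundaries drawn in, score the peaks apart from the unit interiors, and match their positions to our list. I also want to see agreement among the three cultures and broadly unchanged sense coverage.

If the peaks are there, I will write that the stock retains its expected antisense pattern in poly(A)-selected RNA. That describes steady-state RNA, which is all I was asked about. If they are absent despite adequate coverage, I will check the strand settings, sample labels and genotype. The files in this folder are enough to get started this afternoon.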